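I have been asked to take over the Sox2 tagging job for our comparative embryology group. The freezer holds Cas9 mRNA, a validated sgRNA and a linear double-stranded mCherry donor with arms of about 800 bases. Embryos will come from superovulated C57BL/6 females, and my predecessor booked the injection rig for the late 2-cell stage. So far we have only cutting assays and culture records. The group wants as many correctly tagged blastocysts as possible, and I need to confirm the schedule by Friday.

A hasty revision would move these injections to the zygote and could throw away about half of our knock-ins. That move makes sense when someone copies a mouse schedule into cynomolgus embryos, where knock-in falls at two cells and again at four, even though those stages are closer to genome activation. But our females are C57BL/6, so these are mouse embryos. Their 2-cell stage combines a long G2 phase with open chromatin, and I can expect roughly twice the zygote rate. The booking stands.

First, I will prepare Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and the donor at 100 ng/µl.

Second, I will add CasRx mRNA at 100 ng/µl and three or four guides against Polq transcripts at 50 ng/µl each. This temporarily suppresses microhomology-mediated end joining, which competes with the homology-directed repair I need. I will not substitute siRNA, which is unlikely to lower Polq here. I will also leave Ku70 and Rad52 alone, since targeting them is unreliable and suppressing all three harms development.

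Third, I will divide each collection between Polq guides and control guides, and inject both blastomeres 45–48 hours after hCG. I need at least three rounds, with comparisons made inside each collection, so that a good batch cannot pass for a good treatment.

Fourth, I will set aside embryos for quantitative RT-PCR to confirm that the transcript has fallen.

Fifth, I will count red blastocysts and divide by the number of embryos injected for culture, including those that died. Then I will sequence both junctions, because fluorescence alone does not prove correct insertion.

The knockdown may roughly double the rate again, but some loci barely respond, and its genomic safety has had little examination. My controls will show whether it helps at Sox2. I can confirm the late 2-cell slot today.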